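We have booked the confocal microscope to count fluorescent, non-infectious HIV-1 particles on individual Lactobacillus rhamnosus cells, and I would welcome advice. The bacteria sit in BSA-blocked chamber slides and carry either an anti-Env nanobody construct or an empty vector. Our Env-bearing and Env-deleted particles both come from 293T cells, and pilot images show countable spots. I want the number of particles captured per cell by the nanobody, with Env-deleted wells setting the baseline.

Change the binding buffer before you collect more images. A spot looks the same whether the nanobody or the bacterial surface holds it. Env-deleted particles can adhere to lactobacilli more readily than Env-bearing particles, probably through 293T glycoproteins engaging bacterial lectins. BSA will not prevent this, so your proposed baseline could erase real capture.

Dilute p24-matched stocks in PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside, which competes for mannose-binding sites. First make sure your nanobody does not itself recognize mannose. Set up four wells covering both strains and both particle types, plus four matching wells without sugar. Try 4–5 hours at 4°C, wash, fix in 4% formaldehyde, and image with identical settings.

Env-deleted spots should become several times rarer and about equally sparse on both strains, while Env-bearing spots on display cells persist. That expectation rests mainly on limited flow cytometry work, so let the paired wells confirm it.

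Present all four means with sugar. Your estimate is Env-bearing spots per display-strain cell minus Env-bearing spots per empty-vector cell.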